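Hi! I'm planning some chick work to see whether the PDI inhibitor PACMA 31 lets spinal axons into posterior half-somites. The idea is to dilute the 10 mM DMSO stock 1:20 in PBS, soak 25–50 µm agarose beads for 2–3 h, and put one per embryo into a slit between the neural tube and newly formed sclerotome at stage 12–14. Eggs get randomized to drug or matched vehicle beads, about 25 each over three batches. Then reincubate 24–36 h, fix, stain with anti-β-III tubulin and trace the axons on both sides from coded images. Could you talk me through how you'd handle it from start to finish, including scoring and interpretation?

I'll start with dose and timing. The soak gives 500 µM PACMA 31 in 5% DMSO, with much lower tissue exposure. Could a small bead empty before axons emerge, roughly half a day to a day later? It may, but the inhibitor is hydrophobic and binds covalently, so its effect should outlast release. That mainly limits what a negative result would mean.

Could the slit, bead or solvent misroute axons? The bead holds only tens of picolitres at most, so its DMSO dilutes quickly, and vehicle embryos share all three insults. Injury would have to cause frequent posterior invasion to mask an effect, whereas I expect occasional local detours. Drug-specific toxicity or disturbed somite polarity is not covered by vehicle, so I would check cell death and a posterior marker such as Uncx4.1 in a subset.

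In practice, I would prepare the soak fresh, check for precipitate, window and stage the eggs, and implant on a consistent side, recording the somite level. After resealing and reincubating to roughly stages 19–22, I would record survival and bead position, fix in 4% paraformaldehyde, permeabilize, stain and collect confocal stacks of both sides. I would mark somite boundaries and midpoints without the axon channel, then score axons entering posterior sclerotome within a preset window, such as two segments either side of the bead. Depth matters because projections can make axons in the cord look misplaced. The main comparison would be the proportion of affected embryos in drug versus vehicle groups, with the opposite side as a supporting reference, since drug may cross the midline.

I would go ahead as planned. I expect vehicle embryos to retain anterior-restricted outgrowth. Excess posterior entry near drug beads, in healthy and correctly patterned somites, would support a role for PDI in repulsion, and the inactive analogue PACMA 56 or PDI knockdown would strengthen that attribution.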